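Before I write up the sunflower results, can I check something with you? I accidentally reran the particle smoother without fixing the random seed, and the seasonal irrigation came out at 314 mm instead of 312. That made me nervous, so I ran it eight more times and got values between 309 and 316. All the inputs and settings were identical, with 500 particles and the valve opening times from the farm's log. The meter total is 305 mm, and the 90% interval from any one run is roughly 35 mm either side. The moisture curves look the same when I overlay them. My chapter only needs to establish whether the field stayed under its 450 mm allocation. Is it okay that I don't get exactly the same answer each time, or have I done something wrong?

Yes, it's okay, and nothing you describe suggests a mistake. A particle smoother uses random draws, so each seed gives a slightly different answer. Your runs span just 7 mm, which is small beside the 35 mm either side from any one run, so 500 particles is plenty for this purpose.

Your conclusion is comfortable too. Even your highest estimate has an upper 90% limit of about 351 mm, nearly 100 mm below the allocation. The meter's 305 mm sits well inside your interval and independently says the same thing.

Report the original run, and keep its seed with the code so it can be reproduced. You could write: "Estimated seasonal irrigation was 312 mm (90% interval approximately 277 to 347 mm), consistent with the metered 305 mm and well below the 450 mm allocation. Ten runs with different random seeds gave estimates from 309 to 316 mm."

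You don't need any more runs, so go ahead and write it up.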